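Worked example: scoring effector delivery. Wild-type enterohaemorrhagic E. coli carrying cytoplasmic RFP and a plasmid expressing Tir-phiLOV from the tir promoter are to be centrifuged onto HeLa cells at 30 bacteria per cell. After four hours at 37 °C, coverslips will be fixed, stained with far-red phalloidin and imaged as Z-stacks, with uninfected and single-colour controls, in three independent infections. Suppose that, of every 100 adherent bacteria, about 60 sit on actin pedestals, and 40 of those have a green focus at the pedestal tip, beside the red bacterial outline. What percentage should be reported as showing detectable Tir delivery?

Let's follow Tir from the bacterium to the count. The fusion is made in the cytoplasm, passes through the type III secretion system, inserts into the host membrane and is clustered by intimin beneath the bacterium. Actin then assembles below it, so delivered protein should appear at the pedestal tip.

We might worry that the tag blocks this journey, as a tightly folded GFP can. However, phiLOV is much smaller, and a severe block would leave the green signal within the red outline. Here we see it beside that outline, where delivered Tir belongs. Could the fusion arrive but fail to recruit actin? The wild-type strain also supplies untagged Tir, so pedestals cannot prove that the fusion itself is functional. That doesn't affect a count of its arrival.

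Could we be mistaking protein inside the bacterium for delivered protein? Blur can make an occasional focus ambiguous, particularly along the optical axis. But the RFP outline, Z-stacks and single-colour controls address position and bleed-through, and it is unlikely that such errors explain many of 40 foci lying both outside bacteria and at pedestal tips.

Now we account for what the green channel leaves behind. Twenty bacteria have pedestals without a visible focus. Since these pedestals require Tir, those bacteria presumably delivered untagged Tir or too little of the rather dim fusion to see. The remaining 40 show neither sign, but they are adherent and stay in our denominator. Dividing 40 by 60 gives 67%, which tells us only how many pedestals are visibly labelled.

We report 40% of adherent bacteria as showing detectable Tir-phiLOV delivery. Alongside it, we give the 60% forming pedestals, which shows that the direct fluorescence score is a lower bound on total Tir delivery.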